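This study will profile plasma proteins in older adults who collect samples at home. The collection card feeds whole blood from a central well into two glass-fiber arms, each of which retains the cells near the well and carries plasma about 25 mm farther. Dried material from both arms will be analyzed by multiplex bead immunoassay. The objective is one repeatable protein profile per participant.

We will extract a single full-width segment from each arm, spanning 5 to 20 mm beyond its own red-cell front. The nearest 5 mm will be excluded because it can release almost twice the protein per area, inflating results. Fixed boundaries will control for the milder decline downstream. As these distances are unproven for this card, we will first confirm them with serial 5 mm sections.

Where analytes shift together between a participant's arms, each response will be multiplied by the pair's mean total protein divided by that arm's total. Unscaled results will also be archived.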